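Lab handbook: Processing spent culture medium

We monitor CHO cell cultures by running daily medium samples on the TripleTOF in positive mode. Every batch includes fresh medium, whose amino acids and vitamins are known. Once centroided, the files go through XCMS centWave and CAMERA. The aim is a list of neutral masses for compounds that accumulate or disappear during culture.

During ionization, a metabolite often produces strong [M+H]+ plus fainter adducts and fragments. CAMERA needs at least two of these together.

1. Note the companion ions of known ingredients in raw spectra, because finding [M+H]+ alone can conceal losses.
2. Above all, set `prefilter = c(0, 0)`, because the default `c(3, 100)` can erase most companions.
3. Keep `groupCorr` permissive or omit it, because true partners can differ in shape.
4. Compare companion recovery against the default, because supporting evidence is sparse and intensity scales depend on the instrument and software.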